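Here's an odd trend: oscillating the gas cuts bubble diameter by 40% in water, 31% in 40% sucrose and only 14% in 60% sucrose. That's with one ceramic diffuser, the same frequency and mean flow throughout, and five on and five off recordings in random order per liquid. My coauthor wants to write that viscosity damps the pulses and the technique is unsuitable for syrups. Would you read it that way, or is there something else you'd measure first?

I wouldn't yet, because random order may have shrunk your baseline. In viscous liquids, steady bubbles can stay smaller after oscillation, probably because reverse pulses draw liquid into the pores. This can last half an hour, possibly until the diffuser is dried, and should be weaker in water, so it could mimic your trend.

Check any off recordings made before the diffuser's first oscillation. Then rerun each liquid with a clean, dry diffuser, matching temperature and delivered flow: all off recordings, all on, then off again. Calculate the reduction against the first block only. Smaller bubbles in the last block than the first, beyond baseline drift, indicate carryover.

If the trend survives, measure pressure just upstream of the diffuser with a fast transducer and film the surface at high speed. Weaker pulses suggest a delivery problem, while intact pulses with delayed detachment or merging point to the liquid side. At roughly 60 times water's viscosity, 60% sucrose may simply slow detachment until each bubble spans several pulses, so try half and a quarter of the frequency, then greater amplitude. One frequency and diffuser can't rule out syrups.

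For now, I'd write: "At the frequency and flow tested, with modes interleaved, the apparent diameter reduction fell from 40% in water to 14% in 60% sucrose."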